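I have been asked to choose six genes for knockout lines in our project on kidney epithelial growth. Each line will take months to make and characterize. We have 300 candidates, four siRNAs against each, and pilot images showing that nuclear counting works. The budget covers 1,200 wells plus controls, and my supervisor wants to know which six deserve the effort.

A hasty shortlist could commit us to off-target hits, since plating every siRNA separately leaves nothing for confirmation. Pooling each gene's four equally, at 20 nM total, can rank as reproducibly as averaging singles, using 300 wells per run. I'll run that twice, rank mean plate-normalized scores, and give the remaining 600 wells to fresh sequences, tested singly against the leaders. Those results decide our six.

Pooling hasn't won everywhere, so I'll first borrow some wells to try both formats, equally replicated, and see which better tracks another vendor's siRNAs.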